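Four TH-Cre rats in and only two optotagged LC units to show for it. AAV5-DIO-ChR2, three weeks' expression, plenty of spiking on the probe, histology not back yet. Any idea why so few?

My best bet is that most of that spiking isn't LC. The nucleus is only a few hundred microns wide and its neighbours are louder. LC cells have broad spikes, fire at about 0.5 to 4 Hz and, under anaesthesia, burst then pause after a contralateral paw pinch. Jaw responses indicate Me5, so move about 200 µm medially. Use your two tagged units as landmarks.

Next I'd suspect the tagging protocol. LC cells can reach threshold slowly, so brief pulses and cortical latency cutoffs miss them. Try 5, 20 and 50 ms pulses at 0.5 Hz and about 10 mW, with 100 trials each, then ten to twenty 1 s pulses, 15 to 20 s apart. Accept units that respond consistently above baseline with matching spontaneous and evoked waveforms, even if only to long pulses, since LC cells appear to inhibit rather than excite unlabelled neighbours. That may not hold everywhere, so check that some nearby units stay unaffected or slow down, and that expression is confined to noradrenergic cells. Measure power at the tip and keep the fibre within about 0.5 mm of the sites. Look at raw traces too, because synchronous evoked spikes can overlap and get discarded by the sorter.

The third candidate is poor expression, from a missed injection or incomplete labelling, which does happen in TH-Cre rats. Three weeks is also on the early side. I'd inject about 1 µl split across two or three depths and wait four to six weeks.

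The quickest way to separate these is to count the slow, broad units you already have and plot their rasters out to 100 ms after light onset. Few such units suggests placement and late responses suggest the protocol. No response suggests expression or light delivery only if long pulses fail too. In the next rat, try a one second pulse at each promising site, then finish with clonidine (about 50 µg/kg IP), which should suppress LC cells.

Hold off on injecting more rats until you've seen TH staining, reporter and tracks together. If well-placed injections label poorly, recheck the genotypes and try AAV9 or a PRSx8-driven vector, which doesn't need Cre.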